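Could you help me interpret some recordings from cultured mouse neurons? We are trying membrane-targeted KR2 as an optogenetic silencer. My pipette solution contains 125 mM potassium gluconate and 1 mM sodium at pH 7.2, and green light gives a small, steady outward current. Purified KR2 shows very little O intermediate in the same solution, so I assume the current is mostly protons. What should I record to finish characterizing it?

Start with the potassium in your pipette. KR2 pumps it weakly, and at 125 mM it could supply a meaningful share of a small current. Your faint O signal does not identify protons, because O can rise or fall with no corresponding change in transport.

1. Make an internal solution in which N-methyl-D-glucamine replaces all the potassium. Keep the 1 mM sodium, gluconate, pH and ionic strength unchanged. This cation is not pumped, so it gives you the baseline that matters most.
2. Compare photocurrent densities at the same voltage and light intensity, and repeat the spectra in both solutions. An excess with potassium points to potassium as a substrate. Include 110 mM sodium, at matched ionic strength, as a reference.
3. In the potassium-free, low-sodium solution, vary internal pH from 6 to 9, with a known proton pump as a positive control. An unchanged KR2 current argues against protons, although transport with very high affinity remains possible.

Not every lab finds the same selectivity, so verify it in your neurons by raising internal potassium stepwise while holding sodium steady.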